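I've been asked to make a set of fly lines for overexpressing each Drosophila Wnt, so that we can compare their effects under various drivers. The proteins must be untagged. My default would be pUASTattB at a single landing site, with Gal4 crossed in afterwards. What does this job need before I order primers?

What stands out is that these are untagged Wnts. In pUASTattB, all but Wnt5 and WntD can kill the injected animals with no Gal4 around, through what I suspect is promoter leak. I couldn't fix that by injecting more, diluting or cooling. Some labs get working Wg lines that way while others don't, so I'll count survivors and founders from one batch of each beside a harmless insert in the same vector and site. Since pJFRC81-Insulated-GGA at ZH-86Fb delivers all seven, I'll design the whole set for that.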